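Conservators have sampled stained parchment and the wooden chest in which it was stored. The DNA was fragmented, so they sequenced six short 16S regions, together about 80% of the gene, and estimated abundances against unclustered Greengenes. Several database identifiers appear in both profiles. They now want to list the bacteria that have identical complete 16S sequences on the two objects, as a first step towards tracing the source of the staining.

The usual approach treats a shared identifier as a shared complete sequence. Its flaw is that different genes can produce identical reads.

Let x(j) be the abundance of entry j, and A(r,j) its probability of producing read r. The probability of observing r is proportional to Σ A(r,j)x(j), summed over entries. If two entries match in all sequenced regions, their A values are equal. The likelihood then depends only on their summed abundance, so any choice between them is arbitrary.

One such neighbour is enough, and crowded databases supply many. Expect only about 40% of entries to have none. This estimate rests on one panel, so count directly.

Run in silico PCR across the whole reference, allowing about two mismatches per primer. Keep read bases without primers, and group matching entries, treating failed amplification as its own state. Fit abundances jointly by maximum likelihood and compare the objects by group.

Shared groups with several members leave complete identity unresolved. Shared single-member groups support it only among catalogued sequences, and do not prove transfer.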